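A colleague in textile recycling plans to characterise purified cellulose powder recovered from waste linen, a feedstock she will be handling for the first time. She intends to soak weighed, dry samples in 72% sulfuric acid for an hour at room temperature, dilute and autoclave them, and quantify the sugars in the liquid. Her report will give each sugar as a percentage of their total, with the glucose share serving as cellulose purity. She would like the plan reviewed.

A quick result could show excellent purity while missing part of the sample, because shares of detected sugar total 100% however much solid stays behind. An hour's swell does leave residue and underestimate glucan in Emcocel HD90 microcrystalline cellulose. Only one batch supports that finding, and her linen powder needs its own check.

She should run triplicates alongside Avicel PH-101, centrifuge the hydrolysates and look for pellets. Next she should multiply hexose masses by 0.90 and pentose masses by 0.88, and set the sum against the starting dry weight. A clear tube and recovery level with Avicel's, within replicate scatter, would justify keeping her hour.

Failing that, she should rule out lignin, extractives, moisture and degraded sugars, and try ball-milling together with a four-hour room-temperature swell. Whether four hours spares the sugars in hemicellulose-rich material is unknown, so she must watch for falling xylose or mannose. I recommend switching if glucose rises and those sugars hold, and reporting glucan against dry weight with any unrecovered fraction stated.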